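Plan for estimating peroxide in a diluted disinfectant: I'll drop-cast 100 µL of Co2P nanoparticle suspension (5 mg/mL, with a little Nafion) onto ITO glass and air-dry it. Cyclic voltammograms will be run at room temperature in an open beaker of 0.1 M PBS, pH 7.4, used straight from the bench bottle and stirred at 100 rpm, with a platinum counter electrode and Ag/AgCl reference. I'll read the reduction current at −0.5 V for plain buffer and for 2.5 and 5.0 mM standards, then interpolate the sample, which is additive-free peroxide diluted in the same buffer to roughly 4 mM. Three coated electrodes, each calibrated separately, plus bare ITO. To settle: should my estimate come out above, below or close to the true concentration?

The current at −0.5 V will be peroxide reduction on the Co2P plus a background. Since the buffer isn't purged and the beaker is open, some of that background will be oxygen reduction, which can occur in the same potential range.

Air-saturated buffer holds roughly 0.25 mM oxygen. It takes up to four electrons against peroxide's two and diffuses somewhat faster, so if both reactions are limited by transport, it could look like roughly 0.6–0.7 mM peroxide. That would be noticeable beside 4 mM if I treated the whole current as peroxide and forced the calibration through zero.

However, the blank, standards and sample all use the same air-equilibrated buffer at the same temperature and stirring rate. Oxygen therefore adds about the same current to each, shifting the intercept, and interpolation removes it. To bias the result, it would have to contribute differently in the sample than in the standards. The sample has no additives and is diluted in that same buffer, so there is no reason for such a difference. Any extra oxygen from peroxide decomposing on the catalyst or platinum will arise in the standards too, in step with concentration. Purging isn't needed for this measurement.

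The expected 4 mM lies between the 2.5 and 5.0 mM standards, so mild curvature in the response will cost little. Calibrating each electrode separately takes care of differences in film loading and area, and bare ITO will show how much of the response comes from the coating. I'll interpolate on each electrode's own calibration and report the mean and spread of the three, multiplying by the dilution factor for the original disinfectant.

The estimate should come out close to the true concentration, about 4 mM in the diluted sample.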